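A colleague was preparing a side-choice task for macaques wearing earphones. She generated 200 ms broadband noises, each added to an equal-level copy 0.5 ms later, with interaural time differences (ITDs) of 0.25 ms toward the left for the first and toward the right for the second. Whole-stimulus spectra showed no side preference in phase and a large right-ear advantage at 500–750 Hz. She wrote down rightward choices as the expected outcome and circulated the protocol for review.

The better prediction is leftward. The right-ear advantage is real, but it comes from one interference notch among many.

Start by extending the level comparison to the full bandwidth. For delay D, ITD magnitude T and frequency f, the left ear's gain is 2|cos(πf(D+T))| and the right ear's is 2|cos(πf(D−T))|. Here the right ear is stronger near 670 Hz, the left is stronger near 1,330 Hz, and the advantage keeps alternating. Such patterns appear to exert little net pull. Her prediction would suit a delay of 0.25 ms, where D equals T and the right ear is never weaker.

Neutral average phase also conceals a cue. Cochlear filtering gives noise deep envelope fluctuations, with momentary ITDs tending toward the lead during rises and the lag during falls. Estimate the effect of emphasizing rises as follows.

1. Add the two sounds at each ear and pass the sums through gammatone filters covering 0.2–1.5 kHz.
2. Obtain Hilbert envelopes and phases, and divide the interaural phase difference by 2πf for instantaneous ITD.
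3. Differentiate each envelope. For each band and ear, subtract the derivative's mean during the overlap and divide by its standard deviation there, giving z.
4. Compute 1/(1+exp(−z)) for each ear and multiply the pair.
5. Build ITD histograms with those weights over the entire stimulus, average across bands and about 100 noise tokens, and inspect shift and skew.
6. Verify that the unweighted overlap histogram centers near zero and that weighting produces no shift with independent noises.

The behavioral support comes from a small amount of human headphone work, and the weighting is an unproven model. Pilot the macaques with probe trials rewarded for either choice, so training does not impose the answer. Include independent noises with the same onset timing, and subtract those responses from the copied-noise responses to estimate what the overlap contributes.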